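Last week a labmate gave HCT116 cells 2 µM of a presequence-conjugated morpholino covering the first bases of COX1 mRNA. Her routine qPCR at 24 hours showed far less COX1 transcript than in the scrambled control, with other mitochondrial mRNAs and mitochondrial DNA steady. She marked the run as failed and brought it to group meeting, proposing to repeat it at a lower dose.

Discarding this run would be premature. A non-cleaving COX1 blocker can produce just this early, pronounced, selective loss in cells, although isolated mitochondria show none. Before changing the dose, she should label fresh mitochondrial proteins under emetine and check that a morpholino about 200 bases in spares synthesis and RNA. Reduced translation is the working explanation, yet ribosome inhibitors unaccountably lower COX1 mRNA in some labs and raise or spare it in others. She should therefore verify the pattern in her line and measure any other target separately.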